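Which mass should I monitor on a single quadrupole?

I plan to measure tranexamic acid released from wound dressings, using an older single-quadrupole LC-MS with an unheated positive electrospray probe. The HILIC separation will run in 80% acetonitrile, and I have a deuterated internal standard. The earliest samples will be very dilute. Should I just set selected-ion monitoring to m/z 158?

Scan first. In acetonitrile-rich eluent with unheated electrospray, tranexamic acid appears mainly as [M+ACN+H]⁺, especially at faster flow, so m/z 158 misses most of its signal. That isn't established for every instrument, so inject a standard through your column in full scan at working settings. Look for a co-eluting ion 41 units higher, at 199.

With a labeled standard, this adduct works for quantification in plasma. If yours is large, test both ions in low-level spiked release medium, and choose by signal-to-noise, accuracy and precision. If it is minor, monitor 158.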